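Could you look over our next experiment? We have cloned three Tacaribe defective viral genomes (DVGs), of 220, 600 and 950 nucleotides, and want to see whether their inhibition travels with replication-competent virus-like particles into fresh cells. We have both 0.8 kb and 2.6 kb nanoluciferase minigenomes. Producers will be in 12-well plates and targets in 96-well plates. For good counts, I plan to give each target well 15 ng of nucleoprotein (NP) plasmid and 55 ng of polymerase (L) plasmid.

Make targets without any plasmids your primary readout. Extra NP and L raise the counts but can largely erase the inhibition, even when less minigenome has been packaged. The likely reason is that they relieve competition for replication machinery, though a signal plateau or secondary spread could contribute.

1. Use the 2.6 kb minigenome, making sure it also encodes the glycoprotein and matrix protein. The short one may miss inhibition by your two longer DVGs.
2. Titrate the producer plasmids so that minigenome gives a strong signal while NP and L remain limiting. Halving both helpers should clearly reduce the counts.
3. Prepare producers with each DVG, with no DVG, and with no L.
4. Harvest at 72 hours and divide each supernatant between untransfected targets and targets given NP and L. Measure luciferase after another 72 hours.
5. Verify that the no-DVG signal in untransfected targets sits well above the no-L background and drops when you dilute the supernatant.
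6. Calculate DVG signal divided by no-DVG signal separately for each target type. A value below one in untransfected cells shows carryover. If it approaches one with helpers, they are masking it.
7. Quantify minigenome and DVG RNA in released particles. Lower target counts could mean poorer delivery, continued competition, or both, and distinguishing them takes a further comparison at matched minigenome input.

Rely on helpers only if untransfected targets are too dim. Your proposed doses are six to seven times higher per area than 25 ng of NP and 100 ng of L in a 12-well plate, which scale to roughly 2 ng and 8 ng. Titrate them and repeat the dilution check before accepting a negative result.

The evidence for masking is limited to one system, dose and time point. Lower doses might also hide inhibition, so keep both target types throughout.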